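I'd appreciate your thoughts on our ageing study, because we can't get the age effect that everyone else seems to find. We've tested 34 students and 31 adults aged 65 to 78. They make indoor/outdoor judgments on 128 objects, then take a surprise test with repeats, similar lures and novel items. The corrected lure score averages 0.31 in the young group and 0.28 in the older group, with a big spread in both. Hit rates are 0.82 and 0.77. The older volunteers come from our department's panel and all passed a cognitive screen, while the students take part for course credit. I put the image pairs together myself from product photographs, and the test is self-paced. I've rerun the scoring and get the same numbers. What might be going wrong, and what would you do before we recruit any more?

My best bet is the homemade lures, since pairs that are too hard or too easy compress age differences. Plot lure responses for each pair by group. If many sit at floor or ceiling, switch to the Stark lab's free, calibrated Mnemonic Similarity Task images.

Next, you may be comparing indifferent students with motivated, test-wise volunteers. Look for very fast responses, poor encoding accuracy and unused response keys, and ask about previous participation. The fixes are practice with feedback, equal payment and community recruitment.

Check the formula too. If you offered "similar", score "similar" to lures minus "similar" to novel items, since "new" can mean the original never came to mind. Old/new testing blurs that distinction, but remains reasonable for older adults.

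Before recruiting further, retest about 15 per group with the standard images and two-second presentation, warning everyone about the test. An emerging gap implicates your materials or procedure, while none tentatively suggests sampling. Check your confidence interval too, as it may still include a moderate effect.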